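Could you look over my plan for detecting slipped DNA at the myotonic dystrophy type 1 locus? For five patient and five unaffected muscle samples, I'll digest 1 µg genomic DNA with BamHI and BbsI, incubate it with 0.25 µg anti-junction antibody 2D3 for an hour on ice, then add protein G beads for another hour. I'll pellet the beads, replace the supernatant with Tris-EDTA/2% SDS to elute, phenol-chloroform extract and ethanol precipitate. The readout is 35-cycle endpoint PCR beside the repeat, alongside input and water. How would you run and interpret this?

I'd add bead washes and controls and switch to qPCR, because as written you'll probably get bands from both patients and unaffected donors, whether or not slipped DNA is present.

One microgram of human DNA contains roughly 300,000 copies of the locus. You go straight from pelleting to elution, so ordinary duplex stuck to the beads or trapped in the liquid between them comes along. Even 0.1% carryover leaves about 300 copies, which 35 cycles can readily detect. The flanking primers can't tell those from slipped molecules, and input and water won't reveal the problem.

So I'd block the beads, wash four or five times, and move them to a fresh tube before eluting. Run isotype and beads-only pull-downs for each sample, then measure percentage of input at your locus and at an unrelated one. Matched slipped and fully paired repeat DNA would make useful specificity controls. I'd believe the result if 2D3 enriched the repeat locus above those backgrounds, and consistently more in patients than in unaffected muscle.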